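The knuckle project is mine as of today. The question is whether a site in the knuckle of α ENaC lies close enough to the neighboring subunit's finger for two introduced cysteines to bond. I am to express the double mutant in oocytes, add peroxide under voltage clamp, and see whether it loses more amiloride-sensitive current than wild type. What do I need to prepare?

I need two more RNA mixes, one for each cysteine alone. ENaC in oocytes can suffer substantially greater peroxide inhibition from just one engineered cysteine, and DTT doesn't rescue it. With only wild type for comparison, I could credit a bond for something the knuckle cysteine does by itself.

All four constructs will get a stable baseline at −100 mV, 3 minutes of 0.045% peroxide, a 1-minute wash and 2 minutes of fresh 10 mM DTT. I'll close with 10 µM amiloride and compare after/before ratios of the blockable current.

The singles decide my reagent. If neither shows excess inhibition, peroxide stays. Extra loss in either that resists DTT means fresh oocytes for the whole set, starting at 1 µM copper sulfate for 40 seconds, then a wash and 1 minute of 10 mM DTT. I'd call that response copper-induced linking only if it needed both cysteines, held through washing and reversed on reduction.

I'll prepare both single-mutant RNAs this week and inject all four groups together.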